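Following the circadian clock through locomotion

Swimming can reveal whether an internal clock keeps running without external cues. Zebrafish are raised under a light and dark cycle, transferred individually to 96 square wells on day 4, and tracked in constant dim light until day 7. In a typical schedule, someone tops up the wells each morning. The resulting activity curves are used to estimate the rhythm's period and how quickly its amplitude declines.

A quick reading would credit every peak and decline to the clock, although the morning top-up is itself a daily stimulus. It disturbs the larvae and suddenly reverses a day's buildup of salt. Refilled plates also reportedly give weaker, shorter-lived behavior, though the difference is unmeasured and salt is only the suspected cause.

Remove the need for top-ups by closing the wells with optical qPCR film. Despite the natural worry about oxygen, larvae of this age appear to tolerate it.

1. Fill the wells to rim level, about 650 µL, and dry their edges.
2. Smooth the adhesive film across from one side, pressing around each well.
3. Verify movement detection through the film under the recording light.
4. Hold at 28.5 °C, without opening or feeding, until day 7.
5. Omit wells with bubbles at either the start or the end, since these can corrupt tracking, and omit leaking wells. Load spare animals accordingly.

Before interpreting a fading rhythm, confirm that sealed controls under ordinary light cycles stay vigorous to the end. Pilot any extension beyond day 7.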